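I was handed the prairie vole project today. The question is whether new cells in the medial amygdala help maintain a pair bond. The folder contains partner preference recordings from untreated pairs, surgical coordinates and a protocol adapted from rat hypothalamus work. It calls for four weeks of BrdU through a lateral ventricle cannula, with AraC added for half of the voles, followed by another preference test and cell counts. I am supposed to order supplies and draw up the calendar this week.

Before ordering, I need to think about where these cells divide. The borrowed protocol suits nuclei beside a ventricle. In rats, ventricular BrdU and AraC seem neither to label nor to deplete new cells in the medial amygdala, even after weeks, probably because they are cleared on the way. A vole's brain is smaller, but the rat evidence is only qualitative and gives me no distance to scale. I don't know where the vole progenitors sit, so I will assume the pump misses them until I see otherwise.

That leaves me two separate jobs. The easier one is labeling. I will keep BrdU out of the pumps and give both groups a daily intraperitoneal injection for the entire infusion. The common rat range of 50–200 mg/kg is only a starting point here. I want the lowest dose that produces countable sections while the voles maintain normal growth and weight. Daily pulses miss some divisions, so I won't report absolute cell production.

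The more important job is showing that AraC acts in the amygdala. I could have beautiful labeling and no suppression whatever. If the voles then stayed bonded, I might wrongly dismiss cells that were still there.

The calendar therefore starts with a pilot comparing AraC and vehicle, with injected BrdU in both. I also need to check that voles tolerate the AraC dose. I will count the medial amygdala and use the anteroventral periventricular nucleus as my positive control, working out 1 − (mean AraC count ÷ mean vehicle count) for each.

A convincing drop in both lets me book the behavioral cohort. No drop anywhere sends me back to dose and delivery. A drop only beside the ventricle means the pump works but probably misses my cells. In that case, I will propose local infusion, validated afresh, or a different target.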